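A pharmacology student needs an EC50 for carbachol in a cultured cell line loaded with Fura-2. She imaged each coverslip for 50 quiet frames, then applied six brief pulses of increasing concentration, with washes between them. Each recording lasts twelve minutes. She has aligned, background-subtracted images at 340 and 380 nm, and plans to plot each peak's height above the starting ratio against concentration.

Start from what the camera records. Each channel is a calcium-dependent brightness multiplied by its own fading:

F340 = S340(t)·exp(−k340·t)

F380 = S380(t)·exp(−k380·t)

Division gives R(t) = Q(t)·exp(−bt), where Q = S340/S380 and b = k340 − k380. Fading cancels only if the rates match, which is not guaranteed. Because concentration rises with time here, drift becomes part of the dose-response curve and can shift the EC50. Subtracting the starting ratio leaves that error intact.

Before the first pulse, Q is constant. Therefore, fit the field-averaged ratio from those frames alone with D(t) = a·exp(−bt), allowing positive or negative b. Exclude the washes and final frames, where lingering calcium would be mistaken for drift.

Extrapolate D and recover Q for each cell as R(t)·D(0)/D(t). Then subtract that cell's corrected resting mean, measure the six peaks and fit the concentration curve.

Twelve minutes is a long extrapolation, so confirm that unresponsive cells remain flat, and recalculate the EC50 at both ends of b's uncertainty interval.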